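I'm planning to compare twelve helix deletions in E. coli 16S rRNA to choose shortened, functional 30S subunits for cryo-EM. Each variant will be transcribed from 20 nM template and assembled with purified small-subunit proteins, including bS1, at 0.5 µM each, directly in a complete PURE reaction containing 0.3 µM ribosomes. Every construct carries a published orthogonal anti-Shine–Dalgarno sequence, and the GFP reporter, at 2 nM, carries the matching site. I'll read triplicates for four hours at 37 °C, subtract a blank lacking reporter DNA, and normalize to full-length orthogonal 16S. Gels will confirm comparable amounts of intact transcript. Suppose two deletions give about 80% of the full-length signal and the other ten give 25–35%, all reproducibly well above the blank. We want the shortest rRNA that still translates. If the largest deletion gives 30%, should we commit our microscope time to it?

Ten different deletions all landing between 25% and 35% is a suspiciously tight cluster. Removing different helices should damage assembly and decoding to different degrees, and I would expect some deletions to abolish activity. Your results would contain no dead variant at all, so what would a dead one read in this assay?

Your gels make unequal transcription or degradation an unlikely explanation, and reproducible triplicates argue against noise. Every variant gets the same proteins, including bS1, so supply differences should be small too. The blank, however, only removes fluorescence that arises without reporter DNA. It cannot account for GFP made by the 0.3 µM ordinary ribosomes already in the PURE reaction.

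Those ribosomes are mature and active, whereas probably only a fraction of your newly transcribed 16S assembles into working subunits. An orthogonal binding site reduces initiation by ordinary ribosomes but does not abolish it, because Shine–Dalgarno pairing is not strictly required, though labs differ on whether this leak is detectable in PURE. With no cellular messages competing for them and four hours for GFP to accumulate, even inefficient initiation could supply a sizable share of your full-length signal.

If that share is 30%, your largest deletion contributes nothing, and the two variants at 80% retain about 70% of full-length activity. Choosing the shortest construct above the blank would then select the biggest deletion whether or not it worked, and you could spend the session imaging misassembled particles. You can test this by running the reporter with a full-length orthogonal 16S carrying an inactivating decoding-site mutation. That preserves the competition for nucleotides and proteins, which simply omitting the 16S template would change, and measures the floor your variants must exceed.

I would not commit microscope time on that 30%. It is more likely background than translation by your shortened subunit, although these data cannot exclude weak activity. Run the inactive control alongside the variants, and plan on the shorter of the two 80% constructs unless the largest deletion clearly and reproducibly exceeds that control.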